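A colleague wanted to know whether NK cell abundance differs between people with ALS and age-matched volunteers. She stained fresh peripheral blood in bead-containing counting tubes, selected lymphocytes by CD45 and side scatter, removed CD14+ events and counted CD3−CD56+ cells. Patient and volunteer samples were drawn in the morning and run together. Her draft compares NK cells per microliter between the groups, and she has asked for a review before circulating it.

These are human blood cells identified by CD56 within a monocyte-excluded lymphocyte gate, which is a standard NK definition. Her analysis can proceed as drafted.

An ALS researcher might recall a difficulty with NK counts in symptomatic SOD1-G93A mouse spinal cord. There, microglia and F4/80+ myeloid cells can display NK1.1, and increased microglial Klrb1c suggests that the microglia make it themselves. A CD45+CD3−NK1.1+ gate can then expand without NK recruitment. The evidence is thin and reports conflict, so people working on that tissue should backgate their events onto CD45 and CX3CR1 to check.

Her experiment contains neither the tissue nor the marker responsible. Blood has no microglia, she did not use NK1.1, and the mouse observation does not transfer directly to human markers. It gives her no reason to extend the panel or sort cells for transcript measurements.

After the ordinary inspection of compensation and gate placement, she should show each donor's count and estimate the group difference with a confidence interval. “Circulating NK cells” is the right label for her figure.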